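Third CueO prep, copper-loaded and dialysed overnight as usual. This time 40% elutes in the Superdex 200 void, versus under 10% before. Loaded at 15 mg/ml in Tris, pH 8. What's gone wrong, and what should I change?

My best bet is aggregation from leftover copper, made worse by concentrating to 15 mg/ml. CueO binds extra copper at its methionine-rich region, and one dialysis can leave enough to bridge molecules, particularly with a His tag.

Check the void fraction's spectrum and run it on a gel with and without reductant. Then rerun two aliquots of the load at 2 to 3 mg/ml, one after 30 minutes with 1 mM EDTA.

- If only EDTA shrinks the void, blame copper bridging. Add copper slowly to dilute protein, using about five equivalents, and desalt promptly or change the dialysis buffer twice.
- If dilution alone helps, it's self-association. Include 150 mM NaCl, load at about 5 mg/ml, and mix between short concentrator spins.
- If neither helps and the void is CueO, it's probably misfolded or oxidatively damaged, with crosslinked bands favouring oxidation. Shorten the copper exposure and keep it cold, or express at 18 to 20 °C for misfolding.
- If A260 exceeds A280, nucleic acid is inflating the peak, so add nuclease and a high-salt wash.

The monomer from this prep is probably usable. Keep it if it has its usual A610/A280 ratio and activity and stays monomeric on reinjection. Next time, run a little before adding copper, so you can see which step causes the trouble.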